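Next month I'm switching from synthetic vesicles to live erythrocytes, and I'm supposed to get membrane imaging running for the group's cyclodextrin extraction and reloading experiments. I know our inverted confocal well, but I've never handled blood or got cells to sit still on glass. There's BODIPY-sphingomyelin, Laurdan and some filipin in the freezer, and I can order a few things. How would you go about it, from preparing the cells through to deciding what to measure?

I'd use BODIPY-sphingomyelin plus a cholesterol probe on fresh cells attached to poly-L-lysine, and get untreated cells looking reproducible first. You need both because reloading can restore total cholesterol and the central sphingomyelin patches while cholesterol-rich patches at the rim stay missing.

Order mCherry-D4 (perfringolysin O's non-lytic cholesterol-binding fragment, which you may need to express), glass-bottom chambers, poly-L-lysine, fatty-acid-free BSA, MβCD, its cholesterol complex and an enzymatic cholesterol assay. Arrange ethics approval, blood handling training and hepatitis B vaccination now.

Collect blood into EDTA or heparin and use it that day. Wash three times in HEPES-buffered saline with 5 mM glucose (pH 7.4, about 300 mOsm), spinning at 500 g for five minutes and removing the white buffy coat. Treat in suspension at a fixed haematocrit, since extraction depends on cyclodextrin per cell. Try 0.5 to 3 mM MβCD at 2% haematocrit for 30 minutes at 37 °C, then wash and reload with the complex for 30 to 60 minutes. Include time-matched shams and assay cholesterol, because reloading can overshoot.

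Coat the glass with 0.01% poly-L-lysine for 30 minutes, rinse, and let cells settle for ten minutes at about 0.1% haematocrit in protein-free buffer. Label with roughly 1 µM BODIPY-sphingomyelin for 15 minutes, rinse and image promptly. Keep BSA out of the rinses, as it extracts the probe. If cells flatten or burst, reduce the coating. For natural shape, let them settle on BSA-coated glass instead.

Clear D4 aggregates at 20,000 g for ten minutes. Label a separate aliquot in suspension (0.55 µM, with 1 mg/mL BSA, 25 minutes, 20 °C), then wash and attach.

Use low laser power (488 nm for BODIPY, 561 nm for mCherry) at a fixed temperature, taking a transmitted image, an equatorial section and a surface view. Measure the proportions of discocytes, stomatocytes and echinocytes, rim and central patches per cell, and haemolysis in the supernatant. Rim recovery may depend on your regimen, so call reloading complete only when cholesterol content, patch number and position match shams. Record spread area too, because spreading changes patch counts. Aim for 100 cells per condition from at least three donors, treating donors as your replicates.

Add Laurdan for lipid packing if you have 405 nm or two-photon excitation, bearing in mind that haemoglobin absorption can bias the ratio. Save filipin for fixed cells, since it damages live membranes and bleaches quickly. While practising, a finger prick supplies plenty of cells for an afternoon.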